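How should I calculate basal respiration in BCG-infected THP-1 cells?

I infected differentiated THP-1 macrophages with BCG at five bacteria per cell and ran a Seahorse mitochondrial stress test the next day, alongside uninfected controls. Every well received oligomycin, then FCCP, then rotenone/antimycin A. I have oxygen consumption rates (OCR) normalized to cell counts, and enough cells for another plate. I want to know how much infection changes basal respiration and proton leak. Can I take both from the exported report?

What stands out is that all your heavily infected wells received FCCP before rotenone/antimycin A. In such cells, that sequence can push OCR up, probably through an oxidative burst. The report subtracts this final rate from earlier readings as though it had been there all along. Basal respiration and leak then come out too low, exaggerating suppression by infection. If final OCR exceeds baseline, both turn negative.

Look at your raw traces, but don't zero or discard negative values, and don't assume positive ones are unbiased. Use your next plate to measure the background in wells that never receive FCCP.

1. Split both infected and uninfected cells into two arms of at least six wells each. Wash off extracellular bacteria and assay the last wash for carryover.
2. Record a baseline. Give one arm your usual injections, and give the other oligomycin, vehicle and rotenone/antimycin A at the same times.
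3. Normalize the rates. For each condition, average the minimum OCR after rotenone/antimycin A across its FCCP-free wells. This is its non-mitochondrial rate, NM. Don't borrow the control's NM, because infection alone can raise it.
4. Calculate basal respiration as the last baseline OCR minus NM, and leak as the oligomycin minimum minus NM.
5. Confirm that the arms agree until the second injection and that leak lies between zero and basal respiration.

ATP-linked respiration, which is baseline minus the oligomycin minimum, is unaffected. If you report maximal respiration, subtract the well's own final minimum from its FCCP peak, repeat using NM, and say whether the conclusion changes. Spare capacity may also include burst oxygen consumption.

The evidence for this effect is limited, but your plate will test it. If both arms finish at the same rate, the standard calculation is adequate.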